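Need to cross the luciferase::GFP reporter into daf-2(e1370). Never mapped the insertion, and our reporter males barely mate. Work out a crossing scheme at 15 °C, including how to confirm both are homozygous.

Use the reporter as the hermaphrodite, so its males never need to mate.

- At 15 °C, cross N2 males to daf-2 hermaphrodites, then cross the daf-2/+ sons to reporter L4s (about ten males to three).
- Single 12 F1 hermaphrodites from plates with plenty of males. Half the cross progeny carry daf-2.
- Let them lay, then shift the eggs to 25 °C for three days, keeping the mothers at 15 °C.
- Pick about 20 GFP-positive dauers and recover them singly at 15 °C. A third should be reporter homozygotes.
- Keep lines giving all GFP-positive progeny (score at least 30) and all dauers at 25 °C. Confirm e1370 by sequencing and check luminescence.

Mapping is unnecessary. If green dauers are scarce, the insertion is probably on III, so screen more for recombinants.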